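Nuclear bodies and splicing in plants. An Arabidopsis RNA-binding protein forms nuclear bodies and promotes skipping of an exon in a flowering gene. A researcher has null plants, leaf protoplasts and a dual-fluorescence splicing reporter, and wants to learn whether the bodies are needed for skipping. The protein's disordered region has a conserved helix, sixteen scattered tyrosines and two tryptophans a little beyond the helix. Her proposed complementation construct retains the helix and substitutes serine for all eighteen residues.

The two tryptophans deserve attention, because a rare aromatic type may have a job of its own. In TDP43, tryptophans outside the conserved helix aid exon skipping without being needed for droplets. Removing them impairs splicing even when the helix is spared, whereas converting only phenylalanines to serine prevents condensation and leaves splicing largely intact. An eighteen-residue substitution could similarly make the plant's bodies appear essential.

Begin with the most abundant type, changing only the sixteen tyrosines to serine. Extend the changes only if condensation persists. Mutate the tryptophans in a separate construct, where bodies without activity would suggest another role. These assignments must be tested, since they need not carry over between proteins.

Assess bodies at matched nuclear concentrations, then examine purified full-length protein with and without RNA. For each protoplast, plot the ratio of skipping-dependent to constitutive fluorescence against protein abundance. Calibrate with wild type and with disordered-region and RNA-binding deletions. Finally, measure the native exon in stable plants with near-normal expression.

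Rescue by any noncondensing variant argues that visible bodies are dispensable. Failure by itself settles nothing.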